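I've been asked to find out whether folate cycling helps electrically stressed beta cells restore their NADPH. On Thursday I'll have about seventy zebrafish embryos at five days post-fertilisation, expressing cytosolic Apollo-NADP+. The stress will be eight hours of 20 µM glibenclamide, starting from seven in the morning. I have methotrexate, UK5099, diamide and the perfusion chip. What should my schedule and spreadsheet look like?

My first instinct is to add both drugs at seven and tabulate half-times. That would miss the effect. Methotrexate lowers the recovery plateau when given for the last hour, but the drop disappears with co-treatment, likely because long exposure also stops NAD kinase enlarging the NADP+ pool. Even late dosing doesn't detectably shift half-time.

So my first fish gets glibenclamide at 07:00, 50 µM methotrexate at 14:00 and imaging at 15:00. I'll stagger the rest to preserve both intervals.

I need ten each for stressed and unstressed, with methotrexate or vehicle. Ten more stressed fish get final-hour 200 µM UK5099, which should slow recovery further. I'll also get unresponsive-sensor embryos, which should read flat.

Each recording will cover five minutes of baseline, five of 10 mM diamide and ten of washout. I'll fit phases separately, leaving the plateau free. My columns will be absolute baseline anisotropy, drop depth and speed, time to half of that fish's recovery, and r(20 min) − r(5 min). I'll judge methotrexate on that last column.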